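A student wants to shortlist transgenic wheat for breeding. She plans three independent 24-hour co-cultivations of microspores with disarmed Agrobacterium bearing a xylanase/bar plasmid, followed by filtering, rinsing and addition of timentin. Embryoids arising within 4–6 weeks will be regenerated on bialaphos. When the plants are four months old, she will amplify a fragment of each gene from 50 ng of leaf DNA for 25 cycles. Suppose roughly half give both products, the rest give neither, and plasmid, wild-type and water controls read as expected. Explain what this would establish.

The main alternative to transformation is that surviving Agrobacterium supplies the template. It can persist despite timentin, its plasmid would give both products together, and none of the controls would reveal it.

The amount required matters, though. Wheat's genome is so large that 50 ng represents only about 1,500 cells, and 25 cycles should put a single-copy insert fairly near the limit of gel detection. To give comparable bands, bacteria would have to contribute roughly hundreds to thousands of plasmid copies per reaction. That means substantial colonisation of leaves formed months after rinsing and antibiotic treatment, which is unlikely to explain half the plants. A virulence-gene PCR would cheaply check any doubtful line.

The negative plants do not undermine the result, since bialaphos selection commonly allows escapes. A wheat-gene amplification would distinguish these from poor DNA preparations.

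The result would establish that about half the regenerants contain both target sequences and are very probably transgenic, particularly if positives arise from all three co-cultivations. That is a sound breeding shortlist. It would not yet prove integration or show intact cassettes, copy number or xylanase activity, so she should keep the fertile positives and confirm inheritance and expression in their progeny.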